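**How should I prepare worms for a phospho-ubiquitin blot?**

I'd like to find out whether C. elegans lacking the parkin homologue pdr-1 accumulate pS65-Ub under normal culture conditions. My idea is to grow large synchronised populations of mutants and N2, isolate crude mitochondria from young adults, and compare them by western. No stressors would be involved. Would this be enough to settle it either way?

A negative result wouldn't settle it. In untreated parkin-null Drosophila, pS65-Ub piles up and is obvious in whole-animal lysate, but crude mitochondrial fractions show hardly any increase over controls.

In the flies' flight muscle, the mark sits on disrupted, frequently oversized mitochondria. My own hunch is that these get thrown out during fractionation, though losing the modification during the prep would fit as well. I can't tell you that worms will do the same, but your design is close enough that I would check.

1. Harvest one population each of pdr-1 and N2, wash off the bacteria, and split each in two.
2. Isolate mitochondria from one portion as you intended.
3. Put the other directly into cold RIPA, which is 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, plus protease and phosphatase inhibitors. The fly recipe uses 180 µL for 5–20 animals, so you'll need to work out a suitable amount of packed worms.
4. Beat with 1.4 mm ceramic beads three times for 10 seconds, cooling in between. Those are fly settings too, so check that the cuticles have broken and adjust if necessary.
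5. Rest the tubes on ice for 10 minutes. Spin at 21,000 × g for 5 minutes, then respin the supernatant for 10.
6. Load 30 µg of all four samples on one membrane and use one exposure. Add a pink-1 null to test whether the signal is really pS65-Ub.

Now compare mutant with N2 for each preparation. If only the lysate shows an excess, your fractions are missing it. If the fractions preserve it, you can use them. If neither shows one, your negative is more credible, provided the antibody detects a positive control from worms.

Run this small split first, and hold off on the big cultures until you know which preparation to use.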